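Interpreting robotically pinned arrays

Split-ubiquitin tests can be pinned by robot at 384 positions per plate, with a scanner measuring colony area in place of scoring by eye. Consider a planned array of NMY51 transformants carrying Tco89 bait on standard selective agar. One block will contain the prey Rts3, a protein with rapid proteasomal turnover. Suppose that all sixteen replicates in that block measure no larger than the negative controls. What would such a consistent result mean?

It would not exclude binding. The scanner still measures growth, and this pair gives no signal on standard agar, probably because Rts3 is degraded. Replication simply repeats the miss.

The pair does give a signal on SD containing 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Repin it with a negative control prey on selective and growth-control plates of that composition, alongside plain plates and plates with only DMSO and SDS. Scan after three days at 30°C, and immunoblot both fusions to check that Rts3 rises. Base the call on this comparison.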